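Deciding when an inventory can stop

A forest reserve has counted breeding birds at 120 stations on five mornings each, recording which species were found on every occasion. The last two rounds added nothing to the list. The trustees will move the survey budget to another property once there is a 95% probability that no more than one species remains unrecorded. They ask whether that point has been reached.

This probability comes from the posterior of richness N, which needs checking first. In a data-augmented occupancy model run in JAGS with a Beta(0.001, 1) inclusion prior, nearly complete inventories give the worst R-hat for N, from above 1.5 to infinity, because inclusion indicators rarely switch. Sparse inventories usually mix better but yield broad, often inflated estimates.

Start chains with different indicator values, inspect each trace of N, and assess hyperparameters separately. Count the share of draws at most one above the observed total only if chains move and agree. Otherwise, report the sticking, since frozen chains can mimic certainty.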